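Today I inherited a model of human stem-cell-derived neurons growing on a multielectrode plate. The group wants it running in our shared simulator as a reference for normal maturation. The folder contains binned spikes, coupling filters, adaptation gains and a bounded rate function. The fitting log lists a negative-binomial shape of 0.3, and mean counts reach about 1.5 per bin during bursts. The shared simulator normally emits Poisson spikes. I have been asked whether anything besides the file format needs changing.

My first thought is that less noise means fewer ignitions, giving rarer bursts of the same length. But where is the noise I would be losing? The variance exceeds Poisson by a factor of 1 + λ/r. That is close to one at rest and six at λ = 1.5, so I would mostly be altering the inside of a burst.

Up there, the rate is near its bound. Surplus spikes achieve little, whereas consecutive empty bins can let the activity collapse. Poisson sampling would cut the chance of an empty bin from roughly 60% to 20%. I should therefore expect plenty of bursts, each dragging on, which would distort our maturation reference. Rare bursting is what I would expect if I re-estimated the couplings under Poisson.

I will keep the parameters and multiply each λ by an independent Gamma(shape 0.3, scale 1/0.3) draw, renewed per electrode and bin, before Poisson sampling. That recovers the fitted distribution.

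This mechanism has thin support and may not carry over to human cells, particularly if adaptation alone stops their bursts. I will simulate with and without the multiplier and compare durations and intervals with the plate.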